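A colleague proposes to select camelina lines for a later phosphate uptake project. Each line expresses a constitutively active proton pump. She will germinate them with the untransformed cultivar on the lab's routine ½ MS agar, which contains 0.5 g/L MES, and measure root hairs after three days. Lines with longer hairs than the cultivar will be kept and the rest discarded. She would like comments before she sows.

The weak point is discarding lines on the evidence of one lightly buffered medium. In young Arabidopsis, activating AHA2 by truncation makes roots acidify such plates, and their hairs come out shorter than wild type. With 10 mM MES, the order is reversed. We can't assume this carries over to camelina, but if it does, her rule could throw away the very lines whose pumps work well.

I recommend these changes, of which the first matters most.

1. Sow every line and the cultivar on both the routine agar and agar with 10 mM MES. The cultivar must be on both, because its own hairs may respond to the buffer.
2. Set both media to pH 5.7. Record the KOH used, and make up the potassium shortfall in the routine medium with a salt such as KCl.
3. Photograph all groups at the same seedling age, and measure where the hairs have reached full length.
4. Test for an interaction between genotype and buffer, counting seedlings or plates as replicates. This asks directly whether a line's standing against the cultivar changes with the medium.
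5. Grow the cultivar at pH 5.7, 5.5, 5.25 and 5.0. A stepwise decline in hair length would show that acidity alone can shorten camelina hairs.

Where a line differs from the cultivar by the same amount on both media, she should put a pH microelectrode at the root surface. If the strong buffer is doing its job, she can look elsewhere for the cause. Where a deficit shrinks or becomes an advantage, she should record the trait as dependent on buffering and continue with both media. Performance in soil will need its own test.

She should sow with the second medium included and discard nothing until both sets are scored.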